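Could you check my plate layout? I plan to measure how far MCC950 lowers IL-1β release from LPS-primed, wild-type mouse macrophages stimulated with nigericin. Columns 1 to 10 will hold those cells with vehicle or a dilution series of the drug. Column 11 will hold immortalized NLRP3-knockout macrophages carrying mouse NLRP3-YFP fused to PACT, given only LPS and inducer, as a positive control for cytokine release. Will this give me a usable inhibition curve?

Yes, it will. NLRP3 fusions that cluster and signal without a trigger, including your PACT construct, can resist MCC950 at up to 10 µM. That matters when you need the drug to silence the fusion, but yours receives no drug and only has to supply IL-1β. All the MCC950 goes on nigericin-stimulated wild-type NLRP3, which is sensitive.

Add the drug before nigericin, measure IL-1β by ELISA, and plot 100 × treated/vehicle against dose, using the wild-type vehicle wells as the denominator. Run the plate with MCC950 as you have laid it out.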